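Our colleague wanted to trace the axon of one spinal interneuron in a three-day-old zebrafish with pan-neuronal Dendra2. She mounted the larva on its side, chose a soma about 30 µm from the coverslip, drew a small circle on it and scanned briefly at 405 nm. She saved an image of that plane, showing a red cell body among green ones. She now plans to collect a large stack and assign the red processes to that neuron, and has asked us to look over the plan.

One plane cannot establish that only one cell changed. Even dim 405 nm light converts somata above and below the focus, and their axons could enter the tracing. She should repeat with primed conversion, which her confocal can do without modification. Through an NA 1.30 lens, she should sweep the soma at top speed with 2–4 µW of 473 nm light and, simultaneously, about 500 times as much 635 nm light. Expect a zone around 4–8 µm thick. That estimate rests on gels, so she should inspect orthogonal views before tracing.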